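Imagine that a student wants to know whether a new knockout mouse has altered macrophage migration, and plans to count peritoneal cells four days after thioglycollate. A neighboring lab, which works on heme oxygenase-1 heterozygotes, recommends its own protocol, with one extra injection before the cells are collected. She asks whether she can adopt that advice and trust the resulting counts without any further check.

She cannot. A count equals starting cells plus gains minus losses, so it doesn't isolate movement. Heme oxygenase-1 heterozygotes reach normal totals with poorly migrating macrophages. Subtracting counts four hours after intraperitoneal lipopolysaccharide (LPS, 1.25 µg, day 4) from counts after PBS gives net loss, which is substantial in wild type but not evident in those heterozygotes. That loss could include adhesion and death as well as emigration, and the test is unproven in her knockout. She should compare the loss directly between genotypes and, whatever it shows, run transwells on LPS-unexposed macrophages.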